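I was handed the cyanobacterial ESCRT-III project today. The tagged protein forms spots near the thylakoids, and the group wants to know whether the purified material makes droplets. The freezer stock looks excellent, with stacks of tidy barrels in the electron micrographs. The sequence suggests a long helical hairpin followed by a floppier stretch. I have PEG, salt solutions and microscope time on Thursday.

Those barrels are my first problem. Assembly may fold and bury the floppy stretch, so adding PEG directly could give clumps and a false negative. I need free subunits before any crowding begins.

I'll titrate urea, watching size by light scattering and folding by circular dichroism. Some helicity should go with the barrels, but the hairpin must survive. If it unfolds first, this route is closed. I want the lowest dose that works, since urea also weakens condensation.

Suppose that dose is 3 M. I'll premix 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, both in 20 mM HEPES at pH 7.6. Omitting urea from the second solution would leave only 2 M and risk reassembly.

After fifteen minutes I'll image this beside protein in buffer, in urea alone, and in PEG with salt. I should also request a mutant that cannot assemble. If it forms droplets without urea, I can argue that denaturation isn't responsible.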